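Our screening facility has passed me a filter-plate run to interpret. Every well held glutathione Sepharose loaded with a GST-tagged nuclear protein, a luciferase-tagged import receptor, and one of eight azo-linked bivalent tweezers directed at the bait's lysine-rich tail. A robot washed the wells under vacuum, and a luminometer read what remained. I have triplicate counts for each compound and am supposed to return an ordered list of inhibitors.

These counts come from any receptor left on the resin, however it got there. Bivalent tweezers can adsorb to that resin, losing free concentration or anchoring receptor, so bright wells may conceal inhibitors. Automation doesn't change this. I'll base my list on bead-free anisotropy readings. Each well gets 50 nM dye-labelled tail peptide and 20 µM compound, followed after preincubation by one concentration from a receptor series. That order avoids having to dislodge tightly bound receptor. I'll fit each curve and sort by apparent KD over the solvent-control KD.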